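A quick look at a correct DNA blot and matching sequence might persuade you that a mouse gene has been cleanly replaced. A large duplication can nevertheless retain the original. Both tests inspect only the immediate region, and any normal sequence gets credited to the untouched chromosome.

Fly geneticists can likewise be persuaded when two constructs both fail to restore a behaviour. A regulatory fragment present in each can itself disturb that behaviour, for unknown reasons. In both settings, the confirmation is vulnerable to the very fault it ought to catch.

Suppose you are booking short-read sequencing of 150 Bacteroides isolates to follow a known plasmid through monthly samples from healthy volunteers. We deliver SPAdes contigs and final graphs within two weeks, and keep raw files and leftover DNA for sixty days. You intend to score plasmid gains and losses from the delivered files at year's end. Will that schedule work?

By then, all your evidence will have passed through one filter, and records filtered together share their gaps. Contigs and graph stand where the blot and sequence stood, with assembly as the common ingredient, like the fly fragment. One omission could read as loss followed by reacquisition. Unlike the geneticists, you need no new experiment for an independent check, provided the raw files survive.

SPAdes can lose whole E. coli plasmids from both outputs even when the reads support reconstruction. We cannot give a rate for Bacteroides, but every absence call should go back to the reads. Download them on delivery, and map each negative isolate's trimmed reads to the plasmid alongside its assembly. Score nearly full coverage at carrier-like relative depth as presence. Finish within sixty days, so that ambiguous isolates can be tested by PCR on the DNA we sequenced.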